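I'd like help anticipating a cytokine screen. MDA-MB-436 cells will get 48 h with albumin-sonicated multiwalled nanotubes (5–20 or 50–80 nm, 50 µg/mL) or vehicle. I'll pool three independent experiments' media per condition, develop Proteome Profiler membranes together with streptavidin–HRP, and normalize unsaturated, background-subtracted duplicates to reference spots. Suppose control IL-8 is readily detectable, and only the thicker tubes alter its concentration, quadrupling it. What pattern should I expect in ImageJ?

The main thing to weigh is whether measurement variation on one pooled sample per condition could mimic or hide your change. With membranes developed together, unsaturated spots and reference normalization, I'd expect technical differences of roughly tens of percent, and more for spots near background. Erasing a fourfold rise in a readily detectable cytokine would take a severalfold error, which is unlikely. Pooling does hide variation between experiments, but it preserves their average concentration if you mix equal volumes.

Spot intensity also needn't be proportional to concentration. Capture antibody occupancy and HRP detection can compress the response even when no pixels are saturated. That could plausibly turn fourfold into roughly two- or threefold, but flattening it entirely would require the control to be near the assay's ceiling already. Nanotubes can adsorb cytokines too, but your supposition concerns the concentration in the medium, so any such loss is already counted. Just spin out suspended tubes before applying the media.

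You should see both IL-8 spots clearly stronger for the 50–80 nm tubes, with the 5–20 nm tubes close to vehicle and the reference spots similar across membranes. With vehicle set to 1, expect about 1 for the thin tubes and, as a rough estimate, 2 to 4 for the thick ones. Use identical regions of interest, and invert the image if the spots are dark on a light background so that more signal gives a larger integrated density. Small shifts in IL-6 or other spots wouldn't mean much alone, whereas the IL-8 rise should stand out. For an exact fold change, keep aliquots of the three unpooled media for ELISA.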